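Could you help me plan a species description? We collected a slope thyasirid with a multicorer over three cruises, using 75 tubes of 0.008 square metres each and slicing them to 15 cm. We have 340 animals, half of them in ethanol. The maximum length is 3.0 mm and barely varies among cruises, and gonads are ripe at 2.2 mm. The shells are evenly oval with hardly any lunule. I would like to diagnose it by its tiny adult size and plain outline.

Start by finding samples that dug deeply and recovered a large volume of sediment in your region, such as mud-filled trawls in older collections. Look through every large thyasirid, including those sorted as other species. Your three cruises used the same narrow tubes, so all could have missed large animals that are rare, clustered or deeply buried. Ripe gonads do not close the question, because growth and shape change can continue afterwards.

Then work through the rest.

1. Make a table of lengths for each gear, with penetration, sieved depth and area. If you sail again, sieve the layers below 15 cm separately.
2. Calculate what the tubes could overlook. With no large animals in area A, the 95% upper density limit is roughly 3/A. Your 0.6 square metres allows five per square metre. Clustering loosens this bound, and it does not cover discarded mud.
3. Lay out a growth series and plot height/length and width/length against length. Follow angularity, lunule, posterior sulcus, sculpture and lateral pouch lobing. All can be weaker in small animals, which could mislead you about the genus. A shape still changing in the biggest shells should not be described as final.
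4. Test whether large and small specimens belong together using DNA or prodissoconch size and sculpture, which do not change with growth.
5. Give maximum and ripe sizes separately. If you find no suitable bulk samples, use: "Multicorer specimens reach 3.0 mm and are ripe at 2.2 mm. Bigger individuals may have gone unsampled, and the dimensions and form of fully grown shells are not established."

This caution rests on a handful of field observations, with no tested explanation or correction factor. The supporting records of burial below 20 cm involve much larger thyasirids, and plenty of species are truly tiny. If deep, bulky hauls also stop near 3 mm, your diagnosis gains far more than it would from a fourth multicorer cruise.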